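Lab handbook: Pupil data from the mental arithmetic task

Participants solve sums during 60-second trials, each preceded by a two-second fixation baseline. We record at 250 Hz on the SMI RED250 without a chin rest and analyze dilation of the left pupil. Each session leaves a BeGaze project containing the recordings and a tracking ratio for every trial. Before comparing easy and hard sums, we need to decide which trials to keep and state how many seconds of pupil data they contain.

1. Use the tracking ratio only to discard obvious failures, and never multiply it by 60 seconds. SMI does not count time labeled as blinking as lost, and its blink detection apparently has no maximum duration. A long dropout can pass as one blink, so a trial rated 98% can lack over a third of one eye's data.

2. Export raw timestamps, diameters and event labels for both eyes. Judge trials on the left eye, because a good right-eye signal does not guarantee a good left one.

3. Count samples with a positive diameter and no blink label. Divide by 250 for measured seconds, then by 60 for coverage. This is the essential check, and it must precede interpolation or smoothing, which can conceal gaps.

4. Exclude trials whose longest blink exceeds 5,000 ms. Real blinks last a few hundred milliseconds, so this limit tolerates brief eye rubbing. Inspect coverage as well, because short gaps add up.

5. Require each baseline to have at least 200 valid samples and no blink over 500 ms. An unreliable baseline distorts every value corrected against it.

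6. Remove 100 ms before and after each blink, since moving eyelids distort the diameter. Finish cleaning and recount to obtain usable seconds.

7. Plot coverage against the ratio. For trials that disagree, view both eyes' traces with blink labels overlaid. Brief gaps in both eyes indicate blinks, while long or one-eyed gaps suggest tracking loss.

8. Report the median and minimum measured and usable seconds in retained trials, plus exclusions under each rule, so readers know how much signal supports the result.

These thresholds are practical starting points based on limited evidence, so adjust them to our blink and coverage distributions. Schedule spare trials, because blink and baseline checks together may remove a third or more of those passing the first screen.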